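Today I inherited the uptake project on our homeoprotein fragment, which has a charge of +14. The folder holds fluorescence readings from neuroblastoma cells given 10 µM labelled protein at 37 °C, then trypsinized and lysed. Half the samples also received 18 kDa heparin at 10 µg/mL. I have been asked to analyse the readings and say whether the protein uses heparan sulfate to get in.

These readings arise from everything the cells internalized, whether free or complexed. Heparin competes with the surface, but sparse long chains can also aggregate protein into particles that seem readily endocytosed. Uptake can climb severalfold, so I cannot treat the signal as a measure of unbound protein.

I have 10/18 = 0.56 µM chains, making R, protein per chain, 18. Scaling from 55 charges per 12 kDa gives about 83, so capacity n is roughly 83/14, or 6. Protein is in excess. That still gives me no direction, since low doses inhibit in some hands.

Above all, I need a titration: 0, 3, 10, 30, 90 and 200 µg/mL. R meets n at 30, and I expect competition from about 90, where R is n/3.

If anything rises, I will look for particles in unfiltered mixtures by light scattering, inhibition at 4 °C against cold protein alone, and loss of the boost with 20-sugar chains. I need all three to infer aggregate endocytosis. For dependence itself, I will request heparan sulfate-deficient cells.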